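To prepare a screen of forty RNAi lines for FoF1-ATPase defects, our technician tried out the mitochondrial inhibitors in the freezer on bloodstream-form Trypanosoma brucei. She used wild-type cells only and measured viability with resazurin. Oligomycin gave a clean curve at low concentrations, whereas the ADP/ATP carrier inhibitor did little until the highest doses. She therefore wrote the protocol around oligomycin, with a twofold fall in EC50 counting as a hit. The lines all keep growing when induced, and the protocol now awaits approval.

She selected for potency, but a screen depends on how far the curve moves when the enzyme is depleted. Strong knockdowns may barely clear her twofold cutoff with oligomycin, and weaker ones would be missed. The carrier inhibitor carboxyatractyloside can shift tenfold or considerably further, despite needing up to millimolar concentrations in intact cells.

Few knockdowns support this pattern, so she should redo the pilot with both compounds, using parental cells and a viable known-subunit knockdown, with and without inducer. The larger shift relative to replicate noise wins, provided cost and solubility allow.

For screening, she should induce for around four days and span four orders of magnitude in threefold steps. Paired cultures belong on the same plate, each normalized to its own untreated wells. She should score EC50(uninduced)/EC50(induced), using lower bounds for unfinished uninduced curves, and derive the cutoff from parental log ratios.

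Because impaired ATP supply can also sensitize cells, hits need native FoF1 blots, carrier blots and safranin O assays in permeabilized cells.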